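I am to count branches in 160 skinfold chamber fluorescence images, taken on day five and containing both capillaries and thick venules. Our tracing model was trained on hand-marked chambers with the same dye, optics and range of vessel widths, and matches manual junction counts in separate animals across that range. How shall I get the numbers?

Handing measurement to something that learned from examples makes me ask what the examples were. A rule carries its home conditions with it. A protease site that is cut well in a tube can stay largely intact inside cells, probably because an adjoining folded domain obstructs it.

The equivalent here would be a tracer taught on chick membrane and fundus photographs. In chambers, it can turn a thick vessel into a mesh and count forks repeatedly, perhaps because the width is unfamiliar. That can inflate branches tenfold despite sound lengths and attractive overlays, which is why its widest vessels need inspecting first.

But that requires a gap between training and use, and I have none. Our model learned these very widths, and its junction counts hold up in other animals. I'll run all 160 images with the standard settings and summarise the counts by mouse.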